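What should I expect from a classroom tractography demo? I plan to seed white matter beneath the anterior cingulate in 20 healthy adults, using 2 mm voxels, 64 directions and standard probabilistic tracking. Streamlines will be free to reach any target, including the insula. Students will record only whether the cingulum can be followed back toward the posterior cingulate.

Best answer. You're seeding near a crossing of unequal pathways, where tracking favours the stronger at the weaker's expense. Here, front-to-back bundles often swallow streamlines that should run sideways to the insula and ventrolateral prefrontal cortex. People studying those routes can recover them by dividing directional amplitudes by their across-subject standard deviations.

That loss may well happen in your demo, but the cingulum is one of the winning bundles. Extra streamlines diverted along it can't turn your students' yes into a no.

Expect a clear arch above the corpus callosum in essentially everyone. Use the ordinary, unweighted orientation distributions, and have students view the result sagittally.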